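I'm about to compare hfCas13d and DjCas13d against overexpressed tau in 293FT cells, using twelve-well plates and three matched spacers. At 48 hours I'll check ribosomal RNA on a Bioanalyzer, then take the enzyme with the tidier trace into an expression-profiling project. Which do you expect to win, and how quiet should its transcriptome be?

Notice that you would be judging a general activity by how one substrate responds. A signal of that kind depends on the substrate's suitability too, so its absence can mean very little. In proximity labelling, an enzyme tags nearby proteins with biotin, yet some true neighbours stay faint, possibly because they expose few sites for tagging. The enzyme is busy all the same.

Ribosomal RNA may likewise be a poor substrate for DjCas13d, though that explanation is unproven. What is known in your cells is that DjCas13d tends to give a tidy trace while shifting hundreds more genes than hfCas13d, which fragments rRNA with the occasional guide. So expect DjCas13d to tie or win your contest, and then to give the noisier transcriptome. You could end up crediting its damage to the loss of tau.

Because the trace can put them in the wrong order, drop it from the decision entirely. Blotting for loss of Cas13 itself is no dependable substitute. Put both enzymes in the same mCherry backbone, and give each a non-targeting control, with four replicates per condition. Image at fixed exposure at 48 hours, subtract background, and work out the fraction of control fluorescence remaining with each tau guide. Where tau knockdown is similar, proceed with the enzyme that loses least, which will probably be hfCas13d.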